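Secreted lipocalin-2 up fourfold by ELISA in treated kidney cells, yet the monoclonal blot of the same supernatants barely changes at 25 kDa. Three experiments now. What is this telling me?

My best bet is that the blot is compressing a real increase, through a saturated band or overloaded membrane. Run treated supernatant neat and at 1:2, 1:4 and 1:8 beside neat control, with short exposures. If the increase is real, 1:4 should match the control, and if dilution barely weakens the band, you need to load less.

Next, the ELISA may be counting lipocalin-2 that runs elsewhere. The human protein forms disulfide-linked dimers near 45 kDa and an MMP-9 complex around 125 to 135 kDa. Compare full-length blots with and without fresh 100 mM DTT, which should collapse these to 25 kDa, provided your monoclonal recognises reduced protein. If you already reduce thoroughly, this explanation is unlikely.

The band could also be something else, such as serum immunoglobulin light chain. Include unconditioned medium, a secondary-only strip and recombinant lipocalin-2, and collect without serum if the medium gives a band. Calculate the amount per lane from your ELISA too, since a strong band from well under 0.1 ng is suspicious.

Finally, check the ELISA for dilution linearity and 80 to 120% spike recovery in medium containing your treatment. If it passes, I would report the ELISA result, normalised to viable cell number, with LCN2 qPCR as independent support.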